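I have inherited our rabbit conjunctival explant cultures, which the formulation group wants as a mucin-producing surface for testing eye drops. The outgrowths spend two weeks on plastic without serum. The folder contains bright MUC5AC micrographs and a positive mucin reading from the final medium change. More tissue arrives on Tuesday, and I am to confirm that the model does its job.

Both results could reflect leftover stores. Human outgrowths can stain and release mucin with MUC5AC transcripts undetectable and full-size protein almost gone, so I should check whether rabbit cells do likewise.

On Tuesday I'll freeze fresh epithelium from each animal as its baseline, then harvest sister cultures on days 7 and 14. I need MUC5AC RT-qPCR, a blot of the high-molecular-weight smear, and separate lysate and medium mucin readings per total cell protein, with equal collection times. I'll approve the model only if all four hold up. Missing transcript means failure, however bright the pictures.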